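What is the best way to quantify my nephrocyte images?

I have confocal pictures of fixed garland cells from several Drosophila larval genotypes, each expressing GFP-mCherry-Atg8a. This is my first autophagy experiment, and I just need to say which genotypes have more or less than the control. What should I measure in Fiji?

Measure mean green intensity over each complete cell, and take dimmer to mean more autophagy. These cells apparently break the reporter down so fast that you get neither big autophagosomes nor trustworthy mCherry, so counting dots can invert your conclusion.

Keep expression conditions and imaging identical, subtract background, average per animal, and divide by the control animals' mean. A score below one points to increased autophagy.

Not every lab finds the same behavior, so make sure Tor RNAi lowers GFP and Atg5 RNAi raises it in your hands.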